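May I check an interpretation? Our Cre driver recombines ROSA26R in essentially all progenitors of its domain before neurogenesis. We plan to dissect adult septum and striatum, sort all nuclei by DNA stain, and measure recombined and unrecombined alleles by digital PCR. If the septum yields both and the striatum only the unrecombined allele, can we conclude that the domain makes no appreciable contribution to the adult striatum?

You would be arguing from a missing lineage signal, which goes wrong if progenitors escape marking or if detection needs a gene that descendants fail to express. That is why a blank lacZ stain calls for checking Cre first and then a neuronal reporter. Results are mixed across labs, but ROSA26R staining can apparently miss some neurons, for unknown reasons.

Your recombination is early and essentially complete, however, and your assay needs no expression. Descendants inherit the rearranged DNA whether or not they make β-galactosidase. Run it as planned, without another reporter. With the septum positive and the striatal unrecombined allele amplifying, you can conclude that any surviving contribution to the sampled striatum lies below your assay's detection limit.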